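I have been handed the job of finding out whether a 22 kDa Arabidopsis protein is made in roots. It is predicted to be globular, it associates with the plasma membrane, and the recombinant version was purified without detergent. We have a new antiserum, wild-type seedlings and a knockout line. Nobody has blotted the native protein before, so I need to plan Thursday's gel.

The membrane association is what matters here. Even a small, easily purified protein of this kind can lose its signal when boiled in SDS, and I would wrongly blame the serum. The evidence for this is narrow, so I will test it directly.

I'll extract both lines cold with protease inhibitors, add reducing Laemmli buffer and split each sample. Half will sit at room temperature for 15 minutes, and half will get 5 minutes at 95 °C. After running equal amounts together, I'll keep whichever treatment gives the stronger band that the knockout lacks.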